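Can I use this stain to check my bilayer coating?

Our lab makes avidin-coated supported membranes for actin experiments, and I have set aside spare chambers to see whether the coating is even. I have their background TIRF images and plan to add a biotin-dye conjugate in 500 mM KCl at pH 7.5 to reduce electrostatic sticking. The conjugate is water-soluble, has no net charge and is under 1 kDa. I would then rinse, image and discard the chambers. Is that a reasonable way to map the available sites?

Best answer: Your probe is small and has no net charge, so it can reach avidin's pockets by ordinary diffusion. High salt becomes a problem when loading long, negatively charged actin filaments, which rely on attraction to positive avidin to get close enough to bind. Your conjugate does not need that help, and biotin binding itself remains very tight in 500 mM KCl. Go ahead with the buffer you planned.

Rinse away free avidin, add the conjugate in excess over the available sites, and incubate for about ten minutes in the dark. Wash with five to ten chamber volumes, keeping the bilayer submerged throughout. Image several fields with the settings you used for the background, subtract that background, and correct for uneven illumination before judging uniformity.

As with any such stain, treat one chamber with excess unlabelled biotin first. Its signal estimates how much dye sticks elsewhere, including to the lipids. An even signal well above that control indicates that available sites are evenly distributed at the resolution of your microscope.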